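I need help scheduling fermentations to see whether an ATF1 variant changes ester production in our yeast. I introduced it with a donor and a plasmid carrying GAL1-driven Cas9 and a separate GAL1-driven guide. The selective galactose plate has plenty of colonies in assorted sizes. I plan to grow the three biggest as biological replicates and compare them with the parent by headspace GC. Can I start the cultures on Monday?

Change your starting clones first, or you may end up comparing the parent with itself. Your plasmid's two GAL1 promoters can recombine, which tends to make the biggest colonies the poorly edited ones. Active editing slows growth even for a harmless variant. Restreak about a dozen small, isolated colonies, amplify ATF1 from outside the donor arms, and confirm the variant by sequencing. Start fermenting once three confirmed clones have lost the plasmid and been checked against the parent for growth. Had the vector carried only one GAL1 promoter, size would have offered no such guidance.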